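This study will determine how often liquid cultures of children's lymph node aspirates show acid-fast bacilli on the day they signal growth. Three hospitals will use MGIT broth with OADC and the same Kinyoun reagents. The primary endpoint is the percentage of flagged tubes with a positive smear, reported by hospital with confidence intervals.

Ordinarily, smears are only heat-fixed, but broth then washes off readily despite containing albumin, creating false negatives. We will therefore add UV-C, which makes that albumin anchor the bacilli. After air-drying and 2 hours at 65°C, uncovered smears will receive 10 minutes in a crosslinker at about 3.5 mW/cm², or at least 4 hours beneath a closed cabinet's germicidal lamp. Only slides prepared this way will enter the endpoint. Because lamps differ, each hospital will first compare bacillary counts on exposed and shielded slides, with medium-only controls.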